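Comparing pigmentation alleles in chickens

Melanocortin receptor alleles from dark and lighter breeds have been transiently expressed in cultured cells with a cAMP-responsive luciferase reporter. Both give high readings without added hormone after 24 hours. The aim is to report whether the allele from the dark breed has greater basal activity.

Calling the alleles equivalent could miss a difference of threefold or so, because overexpressed receptors can both reach the response ceiling overnight. Read at about 9 hours instead, even though the signal passes through a second messenger. Alternatively, halve the receptor plasmid repeatedly, down to about 6 ng per well in 24-well plates, replacing it with neutral DNA. Take the ratio of inductions over matched controls, and check that receptor abundance is equal. The timing is borrowed from another system, so make sure both responses are above baseline and still growing.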